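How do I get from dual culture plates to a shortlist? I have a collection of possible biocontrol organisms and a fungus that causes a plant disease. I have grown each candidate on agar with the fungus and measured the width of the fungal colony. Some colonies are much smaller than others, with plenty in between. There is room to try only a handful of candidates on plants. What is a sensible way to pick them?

The width you measured is the outcome of several processes. Any neighbor takes food and space, some neighbors stall the fungus temporarily, and some destroy hyphae that have already spread. These can all leave colonies of similar size, so picking the smallest can miss most of the killers. You need a separate reading of survival.

Set up each candidate against a minimum of two pathogen strains, on three or more plates apiece, because killing is often specific to a strain. Include the pathogen by itself and with a harmless isolate, which alone may cost it roughly a quarter of its width. Add pathogen-versus-pathogen plates if your candidates are filamentous. Take your baselines from these controls.

While the unaccompanied colonies are still short of the rim, work out inhibition as 100 × (C − T)/C, with C the diameter alone and T the diameter in coculture. Watch for paling, which hints at lysis and may need around ten days.

Now comes the essential step. Replate an identical plug of pathogen from every dish, however unimpressive, and from the controls. Take it from the same spot each time, away from the candidate. Let the control plugs grow well, perhaps two weeks for a slow species. Vitality is 100 × treated regrowth/control regrowth, not counting the plug. A score near 100 means full recovery, and zero suggests a kill. Make sure replicates agree, and mark the result as doubtful if the candidate grows out, since it may still be suppressing a living fungus.

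Keep both scores separate for each strain, as no weighting is established. Choose first the candidates that leave one strain with little or no regrowth and beat the harmless isolate's inhibition on the others. Fill up with other killers and strong temporary suppressors. If all plugs recover normally, inhibition across strains decides.

Verify identity and safety, since some killers are plant pathogens themselves. Then try both kinds on plants, ideally against a natural mixed pathogen population. Killers have not been shown to protect better, and agar cannot reveal induced host resistance.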